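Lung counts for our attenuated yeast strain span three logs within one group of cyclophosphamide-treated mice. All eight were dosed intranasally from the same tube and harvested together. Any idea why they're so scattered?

Uneven delivery to the lungs is my best bet. Lightly anaesthetised mice swallow or sneeze out much of an intranasal dose. Standardise anaesthetic depth, give 30 to 50 µl slowly, and hold each mouse upright for a minute. Yeast also settle quickly, so vortex before every dose.

Next comes uneven immunosuppression. Dose cyclophosphamide by individual weight and check neutrophils on infection day. Clumping or incomplete homogenisation can add scatter, so process whole lungs and plate duplicate dilutions.

First, plot your existing counts against dosing order, cage and weight loss. Then harvest three or four mice an hour after dosing. Scatter that early implicates delivery or processing, while tight counts point to differences in growth or clearance. If delivery stays erratic, switch to oropharyngeal aspiration. If the scatter remains unexplained and your strain is heat sensitive, check core temperatures, since cyclophosphamide can cool mice and the coolest might allow more growth.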